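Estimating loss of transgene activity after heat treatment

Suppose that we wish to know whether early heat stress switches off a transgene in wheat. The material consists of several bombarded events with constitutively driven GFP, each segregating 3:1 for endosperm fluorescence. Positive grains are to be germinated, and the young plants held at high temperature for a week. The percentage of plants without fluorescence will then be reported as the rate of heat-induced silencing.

This calculation presumes that every plant was fluorescent to begin with. Without any treatment, however, roughly one positive endosperm in ten may give a dark seedling, and in a few events all do. Constitutive promoters and Mendelian endosperm ratios offer no assurance against this. The proposed design would attribute all such plants to heat.

The baseline must therefore be measured within each event. Score the endosperm of individually identified grains, including negative ones, germinate the embryo halves, and score the seedlings before heating. If a grains are positive in both tissues and b in endosperm alone, the pre-existing failure rate is b/(a+b). Subtracting a standard 10% is inadequate, because events differ greatly and that average derives from limited material.

Allocate only seedlings seen to fluoresce to heated and unheated groups, using several independent events. For each event, the heat effect is the difference between the groups in the proportion that subsequently go dark. PCR on the initially dark seedlings distinguishes those already silent from those lacking the transgene.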